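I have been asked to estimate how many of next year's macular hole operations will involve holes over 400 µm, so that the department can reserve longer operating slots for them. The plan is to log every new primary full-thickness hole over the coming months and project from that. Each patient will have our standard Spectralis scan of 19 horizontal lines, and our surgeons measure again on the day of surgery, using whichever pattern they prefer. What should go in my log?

The detail that matters is those 19 horizontal lines. They give diameters about 50 µm smaller on average than radial scans, enough to change the size group of roughly one hole in five. Some holes I logged as medium would become large whenever a surgeon used a radial scan, and I would have reserved too few long slots.

I need one definition for both the forecast and the bookings. Nothing ties us to horizontal values, so I will ask for 24 radial sections, centered by hand on each hole. I will find the section with the widest hole and measure its narrowest gap, parallel to the pigment epithelium and avoiding any operculum. The log gets a column for scan mode.

I can't simply add 50 µm to the standard readings, since the difference varies widely and no fixed correction is validated. Raster-only eyes will be listed separately with raw values, flagged as possibly large if just under 400 µm.

I will agree this definition with the surgeons, then multiply the radial proportion above 400 µm by our expected annual caseload.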